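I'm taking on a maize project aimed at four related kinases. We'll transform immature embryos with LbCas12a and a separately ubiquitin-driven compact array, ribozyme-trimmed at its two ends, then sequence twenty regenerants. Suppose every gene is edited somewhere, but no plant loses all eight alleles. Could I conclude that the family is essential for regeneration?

That would be an argument from absence, which works only if the method would otherwise produce the missing thing. When a tool's efficiency is assumed from its components, its shortcomings easily pass for biology.

I'd be assuming that a well-expressed array must edit thoroughly because Cas12a can process it. If it doesn't, I could call dispensable kinases essential.

Rice gives grounds for doubt. There, end-flanked arrays can edit poorly, while a dedicated Pol II cassette plus ribozymes around every crRNA gives nearly complete biallelic editing. This is unexplained and not consistent across labs, so maize needs its own test.

I'll put the same spacers into tandem hammerhead-crRNA-HDV units under their own ubiquitin promoter, and genotype at least 30 independent lines per design. One true quadruple null would refute essentiality. If none appears, I'll want that architecture to knock out four dispensable genes together before I suggest lethality.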